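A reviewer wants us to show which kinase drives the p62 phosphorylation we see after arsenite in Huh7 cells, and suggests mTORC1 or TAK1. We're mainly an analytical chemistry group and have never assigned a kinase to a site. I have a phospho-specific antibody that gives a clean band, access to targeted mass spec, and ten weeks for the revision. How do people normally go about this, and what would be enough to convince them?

Usually, two unrelated inhibitors plus a knockdown are enough. First, pretreat for an hour before arsenite with Torin1 (250 nM) or rapamycin (100 nM) for mTORC1, and 5Z-7-oxozeaenol (about 500 nM) or takinib (10 µM) for TAK1. Confirm inhibition with phospho-S6K and, in an IL-1 stimulated control, phospho-IKK.

Order Raptor and TAK1 siRNAs now, two each, and confirm any hit in three experiments. Normalise to total p62, which arsenite induces, ideally by targeted mass spec with labelled peptides.

If neither works, inhibit both together, then consider CK1 for Ser349 or TBK1 and CK2 for Ser403. A clean negative also answers the reviewer.

This shows that a kinase is required. To claim direct phosphorylation, add a recombinant kinase assay with mass spec readout.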